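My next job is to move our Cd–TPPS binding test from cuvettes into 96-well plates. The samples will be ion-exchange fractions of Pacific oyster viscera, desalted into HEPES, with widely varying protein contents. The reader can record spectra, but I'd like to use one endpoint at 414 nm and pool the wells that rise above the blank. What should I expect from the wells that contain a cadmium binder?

I'll put SDS in the wells at a final 0.1% and check for interference before I call any fraction negative. A binder should raise the 414 nm reading, but protein can shift the reagent's maximum, so in plain buffer its well might look blank. Changing from a cuvette to a plate won't prevent that. I won't skimp on SDS, since lower amounts can leave more of the shift.

There's little evidence on this effect and no established size, so my first plate will be read as spectra. It needs 2 µM cadmium-free TPPS with and without my most concentrated fraction, each with and without SDS. If protein moves or flattens the peak, I need to see SDS undo that. I also need SDS wells showing Cd–TPPS still at 432 nm and a known binder reading positive.

If all that holds, I can use endpoints with 2 µM TPPS, 6 µM cadmium sulfate and the SDS in 50 mM HEPES–NaOH, pH 8.0. Otherwise I'll turn to ultrafiltration with ICP-MS. Detergent may unfold some binders, so I'll save untreated aliquots and confirm the important calls without dye or SDS.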